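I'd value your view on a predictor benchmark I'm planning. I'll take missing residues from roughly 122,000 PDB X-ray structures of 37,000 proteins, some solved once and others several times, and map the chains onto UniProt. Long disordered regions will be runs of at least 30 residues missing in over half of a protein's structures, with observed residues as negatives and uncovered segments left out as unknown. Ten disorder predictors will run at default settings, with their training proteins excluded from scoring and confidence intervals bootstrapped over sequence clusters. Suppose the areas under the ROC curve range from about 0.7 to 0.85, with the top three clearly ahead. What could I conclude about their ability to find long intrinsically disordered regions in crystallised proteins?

The first thing I'd ask is whether missing really means disordered, especially for proteins solved only once, where your majority rule adds nothing. Weak density and crystal-to-crystal differences mostly affect short loops and a few terminal residues, though, and your 30-residue minimum removes those. An occasional long gap will be a folded but mobile domain. All ten predictors face those same mislabelled residues, so I'd expect slightly lower scores overall, without much effect on a clear lead.

You've also avoided calling uncovered segments disordered, kept training proteins out of the scoring, and resampled by cluster, so heavily studied families won't give you falsely narrow intervals.

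I'd therefore take the result at face value. The predictors distinguish long disordered regions from ordered residues in crystallised proteins moderately to well, ranking a randomly chosen disordered residue above an observed one about 70–85% of the time. The top three are better at this task at default settings, and they're the ones I'd use for such proteins.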